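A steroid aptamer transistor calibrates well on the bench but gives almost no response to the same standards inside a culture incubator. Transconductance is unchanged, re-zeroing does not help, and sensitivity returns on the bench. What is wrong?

Temperature is the likeliest cause. With a neutral steroid, the signal comes from the aptamer changing shape. At 37 °C, it may already be in its binding shape and bind silently, or it may bind more weakly. The transistor still amplifies normally, and re-zeroing cannot restore a missing molecular response. The next candidate is CO2, which can acidify a weakly buffered standard. Less likely is steroid loss to any tubing or vessels used only in the incubator, especially silicone or PDMS.

To separate these, calibrate a covered device on the bench at room temperature, 30, 35, 37 and 40 °C, then cool it and repeat. Reversible loss confirms temperature. Keep the sign, since the response may reverse beyond a silent range. If it works at 37 °C, test incubator-equilibrated standards cooled in full, capped vials, checking their pH immediately. A pH shift calls for 10 to 25 mM HEPES or bicarbonate matched to the CO2. If pH is normal but those standards read low, switch to glass and shorter tubing.

If heat is responsible, try tenfold higher standards, solubility permitting. A shifted curve means weaker affinity, and recalibration at 37 °C may be enough. A flat curve could mean silent or lost binding, which titration calorimetry at 37 °C helps distinguish. Either way, hold the sensor at a temperature where it responds, or screen stem variants and other aptamers on the transistor at 37 °C. Calibrate the final sensor at its working temperature and in your actual medium, since serum binds steroids.

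Meanwhile, you can keep the experiment going by withdrawing aliquots and reading them at room temperature against standards in the same medium at matched pH.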